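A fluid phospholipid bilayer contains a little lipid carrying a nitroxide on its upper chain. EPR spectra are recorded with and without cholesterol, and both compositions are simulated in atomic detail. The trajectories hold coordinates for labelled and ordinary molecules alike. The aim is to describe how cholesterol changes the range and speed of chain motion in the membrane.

The spectrum arises because a nitroxide's resonance depends on its orientation in the field. Its principal magnetic axis lies approximately along the cross product of its two N–C bonds. The matching host axis is therefore the cross product of the two C–H bonds at the same sn-2 carbon. One C–H bond points elsewhere and samples different motions.

Normalize each axis to u. Magnetic anisotropy has second-rank symmetry, so the relevant memory of orientation is

C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2.

Average over molecules and time origins. The curve starts at one, but the bilayer prevents complete randomization, leaving a plateau S². Dividing the remaining amplitude between fast and slow motions gives

C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S².

Confirm that the plateau is reached, then fit. Subtracting S², dividing by 1 − S² and integrating yields

τeff = wτ1 + (1 − w)τ2.

The crucial consequence is that the order S does not determine τeff. A cone model links them only through a diffusion coefficient. Holding that fixed predicts faster relaxation in a narrower cone, yet slower diffusion can cancel the gain. In simulated fluid DPPC, expect cholesterol to order carbon 5 strongly while barely changing its time. A nitroxide there may slow about twofold.

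You must therefore fit probe and host separately at every composition and temperature. No single factor converts between their times.

Finally, predict spectra from the probe trajectories, adding probes until the line shape converges, and compare with experiment. This validates only the probe, so test host times against NMR relaxation. That check matters because the evidence is narrow and other laboratories report mixed results. Do not extend the expectation to gel phases, or to chain-end and cholestane labels, which mainly gain order.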